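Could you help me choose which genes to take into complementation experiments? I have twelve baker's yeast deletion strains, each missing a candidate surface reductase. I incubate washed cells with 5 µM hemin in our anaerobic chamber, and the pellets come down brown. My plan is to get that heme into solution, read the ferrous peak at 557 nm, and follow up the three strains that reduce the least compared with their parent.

The usual choice would be the 40% pyridine total-heme reagent, but on cells it makes the ferrous signal climb, probably by releasing internal reductants. Your shortlist could then reflect how easily each strain lyses.

Staying anaerobic, wash each pellet in 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes, and spin immediately. Bring only the cell-free supernatant to 20% pyridine. Confirm that repeat scans agree, then divide A557 before dithionite by A557 afterward. Rank the strains by how fast that fraction grows over several hours of incubation.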